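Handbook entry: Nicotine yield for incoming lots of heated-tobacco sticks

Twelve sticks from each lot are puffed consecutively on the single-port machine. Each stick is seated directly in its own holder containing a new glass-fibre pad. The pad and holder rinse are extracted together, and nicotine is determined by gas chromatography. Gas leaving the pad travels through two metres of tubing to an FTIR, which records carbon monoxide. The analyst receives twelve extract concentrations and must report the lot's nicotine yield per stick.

1. Establish where nicotine is collected. When it must cross shared tubing and a filter to reach an online analyser, accumulating condensate can absorb it, making successive sticks read lower and later. Only the earliest sticks on a clean path are then trustworthy. Here, nicotine lands on a new pad directly at the stick. The tubing lies downstream and cannot affect that catch, so ordinary averaging applies.

2. Check the calibration standards and a blank pad, because an error in either affects every result.

3. Multiply each blank-corrected concentration by the extract volume and any dilution factor. Each extract represents one stick, so this gives its yield directly.

4. Retain all twelve results unless a fault was recorded, such as a leaking holder or an interrupted heating cycle. The last stick met the same collection conditions as the first, and dropping it would waste a valid replicate.

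5. Report the mean, standard deviation and number of sticks. State the puffing regime too, because yield depends on it.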